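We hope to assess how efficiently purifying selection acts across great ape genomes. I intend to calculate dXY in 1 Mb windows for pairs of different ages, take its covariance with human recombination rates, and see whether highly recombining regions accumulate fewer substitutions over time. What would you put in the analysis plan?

Fit covariance against split time for each chromosome's middle half as well as its full length. On at least one ape chromosome, the interior covariance is negative and falling, while including the ends makes it positive and rising. Labs have obtained differing results, so verify yours: resample identical genomic blocks across pairs and try another cutoff. Claim a reversal only if the interior slope's interval stays below zero and the full-length interval lies above. A negative slope alone cannot establish selection. Present both slopes as descriptions of divergence, and test selection separately.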